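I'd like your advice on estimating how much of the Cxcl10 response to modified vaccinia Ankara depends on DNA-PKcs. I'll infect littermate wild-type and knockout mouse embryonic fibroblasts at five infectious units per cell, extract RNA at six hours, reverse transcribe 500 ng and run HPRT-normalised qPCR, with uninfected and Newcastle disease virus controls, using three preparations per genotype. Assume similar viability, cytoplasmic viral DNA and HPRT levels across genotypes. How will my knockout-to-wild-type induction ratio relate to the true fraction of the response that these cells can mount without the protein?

I am dividing one fold induction by another, so I need to consider which differences between the genotypes might fail to cancel.

Poorer infection of the knockout would mimic weaker sensing. However, five infectious units per cell nominally reaches about 99% of cells, and similar cytoplasmic viral DNA shows that the relevant stimulus is matched. That leaves little room for a delivery difference large enough to matter.

Vaccinia also degrades host transcripts, so falling HPRT could inflate apparent induction. This would bias the ratio only if the fall differed between genotypes, and similar HPRT levels from equal RNA inputs argue against that.

Finally, each induction has its own uninfected denominator. A twofold higher resting Cxcl10 level in the knockout would halve the ratio even with identical infected levels. Nothing here suggests such a difference in littermate cells, and the uninfected controls will show it directly. If baselines differ or approach the detection limit, I would compare the HPRT-normalised increases instead.

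I expect the ratio to be a fair estimate of the fraction of the six-hour Cxcl10 response these cells can mount without DNA-PKcs, with no substantial built-in bias. Strictly, with equal baselines, that fraction is (knockout fold − 1)/(wild-type fold − 1), which is nearly the simple ratio when induction is strong. One minus that value is the dependent share, and a preserved Newcastle disease virus response would show that the loss is not a general inability to induce Cxcl10.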